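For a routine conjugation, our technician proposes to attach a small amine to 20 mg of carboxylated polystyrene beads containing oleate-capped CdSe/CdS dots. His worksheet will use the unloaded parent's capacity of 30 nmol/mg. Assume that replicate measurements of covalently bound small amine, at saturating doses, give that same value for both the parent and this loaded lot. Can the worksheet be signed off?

Yes, the worksheet is sound. A parent's figure is ordinarily a poor guide for such beads, because incorporating these dots typically forfeits a third to two-thirds of small-amine coupling, and titration conceals the drop. The protection against that is a direct, saturating coupling measurement on the loaded material. This lot has one, with replicates, and it agrees with the parent.

Marking the capacity down would replace a relevant measurement with a general expectation. He should count on 20 mg × 30 nmol/mg, or 600 nmol of sites, add his customary excess of amine, and proceed.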